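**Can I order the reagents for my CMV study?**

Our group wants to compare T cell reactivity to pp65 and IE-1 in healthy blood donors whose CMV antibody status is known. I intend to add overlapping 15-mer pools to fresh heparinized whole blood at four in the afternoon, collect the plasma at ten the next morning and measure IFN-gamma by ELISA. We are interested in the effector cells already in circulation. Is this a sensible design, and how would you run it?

**Best answer:** Yes, order the pools. Peptides become a concern when whole blood is cultured for about a week. That response depends on continued stimulation of dividing cells, and blood proteases probably remove short peptides too early, so recombinant protein is the safer choice there.

Your incubation lasts 18 hours. Existing effector cells respond within that window, and peptides stimulate them well. Pools also avoid the bacterial contaminants that can accompany recombinant proteins. You can follow the ordinary procedure.

1. Dissolve the pools as the supplier directs. Use the same concentration for both, typically 1 to 2 µg/mL per peptide, and keep the final DMSO concentration low and equal across tubes.
2. Divide each donor's fresh blood into equal portions, keeping the delay after collection short and consistent.
3. Set up pp65, IE-1, a solvent-matched negative control and a mitogen control. Include a peptide pool that your reference donors are known to recognize, because mitogen only shows that the cells can respond.
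4. Incubate at 37°C in 5% CO₂ for your planned 18 hours.
5. Centrifuge the samples, collect the plasma and measure IFN-gamma against a standard curve. Dilute and repeat anything above its range.
6. Subtract each donor's negative control. Repeat samples with high background or a failed mitogen response.
7. Set positivity thresholds using the seronegative donors, then compare the two pools within each seropositive donor.

Report the results as circulating effector responses, which is what a short assay favors and what you want to measure.

The difficulty with longer cultures rests on early evidence, and not every laboratory finds it. If you ever extend the incubation to a week, check it yourself with a known antigen as both peptides and protein at both time points. Your present design needs no change.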